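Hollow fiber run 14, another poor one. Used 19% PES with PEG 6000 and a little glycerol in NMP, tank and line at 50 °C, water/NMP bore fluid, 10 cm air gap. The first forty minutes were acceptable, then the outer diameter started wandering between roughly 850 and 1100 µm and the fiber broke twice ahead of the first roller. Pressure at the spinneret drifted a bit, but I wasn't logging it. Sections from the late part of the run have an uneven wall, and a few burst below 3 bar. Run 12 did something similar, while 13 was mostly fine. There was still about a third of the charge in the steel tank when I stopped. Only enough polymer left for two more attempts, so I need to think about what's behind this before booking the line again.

My best bet is that the dope is changing as it sits, since the trouble starts late. PEG 6000 and glycerol leave little margin against demixing, so moisture or a cool fitting could produce gel that intermittently blocks the spinneret. That would explain the pressure drift and uneven wall. I'll compare leftover dope from the top and bottom of the tank in sealed vials, at 50 °C and while cooling, and inspect the spinneret and any filter. Haze or gel means drying the ingredients, insulating the fittings and dropping the glycerol.

Next is gas, either from incomplete degassing or dissolving under tank pressure. Bubbles in the extrudate or round voids in the wall would point to that, and I'd degas overnight and minimize time under pressure. Third is unsteady bore flow, which I can check without polymer by weighing the output each minute for an hour. I'll also compare drying and holding times for runs 12, 13 and 14.

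For the next attempt, I'll clean and center the spinneret, filter the dope, and log pressure, spinneret temperature and diameter every five minutes. If the diameter oscillates regularly while both feeds are steady, I'll suspect draw resonance, slow the take-up and shorten the gap to 5 cm. The last charge stays unmixed until then, with two short runs as my fallback.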